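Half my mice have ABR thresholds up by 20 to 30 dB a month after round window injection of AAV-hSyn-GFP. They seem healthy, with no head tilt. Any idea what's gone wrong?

My best bet is injection damage from pressure or a perilymph leak, followed by middle ear fluid or scarring. Vector or GFP toxicity is less likely, unless the affected mice share a batch or higher dose.

Check the audiograms, then open a few bullae. A flat shift with fluid or adhesions suggests conductive loss, so use a smaller opening and keep graft and glue off the ossicles. High-frequency loss with a clean middle ear and missing basal outer hair cells suggests trauma. For that, use a finer pipette, insert shallowly, give at most 1 µl over five to ten minutes, and seal promptly.

Next time, include baseline ABRs and vehicle-injected mice. If only vector ears suffer, dilute three- to tenfold. If both do despite gentler surgery, switch to posterior semicircular canal injection.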